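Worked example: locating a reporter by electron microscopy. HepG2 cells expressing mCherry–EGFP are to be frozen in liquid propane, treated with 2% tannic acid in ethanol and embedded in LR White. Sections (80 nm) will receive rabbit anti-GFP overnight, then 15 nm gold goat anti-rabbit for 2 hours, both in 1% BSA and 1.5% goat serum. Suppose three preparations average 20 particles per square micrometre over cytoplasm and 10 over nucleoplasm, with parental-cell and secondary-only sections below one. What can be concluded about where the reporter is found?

I'll follow the reporter from the living cell to the gold count. It starts as a soluble fusion of roughly 55 kDa, small enough to enter nuclei slowly, so finding it on both sides of the envelope is reasonable. Some could be cleaved, and anti-GFP would detect a GFP-bearing fragment too. A small free pool could contribute to the nuclear signal, but nothing here suggests the extensive cleavage needed to explain all of it.

Next, rapid freezing stops movement, and ethanol with tannic acid precipitates and stabilises the protein before embedding. Some may be extracted, and only epitopes exposed at the section surface will be labelled. Those losses could differ between nucleoplasm and cytoplasm, enough to shift a twofold ratio. However, they would mostly remove signal. Creating the whole nuclear signal would require substantial relocation across the envelope, which is unlikely in well-frozen cells.

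Then I add the antibodies, which could stick to resin or cell structures. For that to explain the nucleoplasmic count, background would have to approach 10 particles per square micrometre. Parental cells test both antibodies against the same structures without the reporter, and secondary-only sections test the gold conjugate. Both give less than one, so background accounts for under a tenth of the nuclear signal and under a twentieth of the cytoplasmic signal. The gold also sits within roughly 30 nm of its epitope, far too close to confuse these compartments except at their boundary.

I conclude that the reporter, as detected through its GFP portion, is present in both cytoplasm and nucleoplasm, with about twice the labelling density over cytoplasm. It is therefore not excluded from the nucleus. The counts suggest a higher cytoplasmic concentration, but I would report 2:1 as a labelling ratio, since an exact concentration ratio requires equal labelling efficiency and total amounts also depend on compartment volumes.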